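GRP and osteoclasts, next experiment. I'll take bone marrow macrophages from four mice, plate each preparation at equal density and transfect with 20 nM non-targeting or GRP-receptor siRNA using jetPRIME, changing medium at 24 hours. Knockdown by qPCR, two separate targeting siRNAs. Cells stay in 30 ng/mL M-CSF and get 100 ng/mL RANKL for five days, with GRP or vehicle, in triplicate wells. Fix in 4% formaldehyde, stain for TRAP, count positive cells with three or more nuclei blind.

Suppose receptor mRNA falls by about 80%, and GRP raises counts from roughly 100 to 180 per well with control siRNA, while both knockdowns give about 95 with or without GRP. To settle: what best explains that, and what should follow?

The siRNAs deplete receptor mRNA, and the TRAP count reflects both how many precursors survive and how well they differentiate and fuse. Transfection toxicity could therefore lower counts by itself. However, the non-targeting wells get the same reagent and siRNA dose, and vehicle counts are nearly identical, at about 95 with knockdown against 100 in controls. Precursor loss large enough to explain 180 falling to 95 should also have cut that baseline. It doesn't with either sequence, so toxicity is a poor explanation.

The best reading is that GRP acts through its receptor to increase RANKL-driven osteoclast formation about 1.8-fold. The 80% knockdown abolishes that increase, and agreement between two siRNAs makes an off-target effect unlikely. Baseline formation needs little receptor signalling under these conditions.

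I'll average the triplicates and test the GRP-by-siRNA interaction with mouse as the matched unit (n = 4). Next come an Nfatc1 and Ctsk time course, with precursor counts, to locate the step GRP promotes, and a resorption pit assay to see whether the extra osteoclasts remove more bone.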